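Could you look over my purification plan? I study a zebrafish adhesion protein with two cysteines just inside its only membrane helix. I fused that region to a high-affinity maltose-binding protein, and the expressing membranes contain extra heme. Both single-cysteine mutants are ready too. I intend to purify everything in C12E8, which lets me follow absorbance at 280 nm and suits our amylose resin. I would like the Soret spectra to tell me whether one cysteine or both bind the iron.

What catches my eye is that you picked C12E8 for the detector and column, without knowing how it treats the heme site. Detergent can cost the iron a ligand while the heme remains attached. Your wild type could then match both mutants even if both cysteines are ligands.

I would start in Triton X-100 and compare dodecyl maltoside (DDM). The evidence for that preference is slim, so let your protein settle it. C12E8 would need the same test.

Make the Triton fresh and refrigerate it in the dark to limit peroxides. Divide wild-type membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl. Give one half 1% Triton and the other 2% DDM for an hour at 4°C, then spin for 30 minutes at 40,000 × g. Equilibrate and wash your columns with 0.1% Triton or 0.2% DDM, and elute in those buffers plus 10 mM maltose. Blank each sample with its own elution buffer. Triton costs you the 280 nm reading, so use a detergent-compatible protein assay.

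Two thiolates should give peaks around 370 and 450 nm. Expect a lone peak at 370–385 nm for one, or peaks around 360 and 421 nm for thiolate opposite nitrogen. Take a shoulder at 450 nm seriously, as it may be the remnant of a two-thiolate site.

Should the preparations differ, take all three constructs through together in the detergent that maintains six-coordination. Watch for changes in shape, since the mutants may keep their heme, and report what both detergents gave.

Finally, check coelution by gel filtration, because free hemin can pass for single-thiolate heme. Treat a separate aliquot with imidazole and look for 360 and 421 nm bands as support for a remaining cysteine. Confirm thiolate binding by electron paramagnetic resonance. You still will not know whether one subunit supplies both cysteines, or what happens in the fish's membranes.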